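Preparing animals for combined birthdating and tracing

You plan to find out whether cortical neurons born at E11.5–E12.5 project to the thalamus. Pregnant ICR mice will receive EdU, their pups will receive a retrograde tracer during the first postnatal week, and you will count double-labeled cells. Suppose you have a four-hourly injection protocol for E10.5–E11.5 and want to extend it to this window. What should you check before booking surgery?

**Likely mistake.** A hastily copied protocol would overestimate how many pups you will have to trace. In ICR mice, six four-hourly EdU injections at E10.5–E11.5 let somewhat more than half reach adulthood. Frequent injections at E11.5–E12.5, probably on the same timetable, leave almost all stillborn or abandoned before you can operate.

**Why would one day matter?** The cumulative load of EdU or of handling is the likely cause, and it seems to be tolerated less well on the later day. Differences between batches of dams, or in their care, could also be responsible. Your choice does not depend on settling this, because fewer injections reduce both drug and handling, and the schedule below yields pups that grow to adulthood.

**Fix.** Choose each day's schedule for survival, taking noon on the plug day as E0.5. If you also want the earlier window, use separate dams and allow for losing about two pups in five. For E11.5–E12.5, give four intraperitoneal injections of 15 mg/kg, six hours apart, and book the tracer surgery for those litters.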